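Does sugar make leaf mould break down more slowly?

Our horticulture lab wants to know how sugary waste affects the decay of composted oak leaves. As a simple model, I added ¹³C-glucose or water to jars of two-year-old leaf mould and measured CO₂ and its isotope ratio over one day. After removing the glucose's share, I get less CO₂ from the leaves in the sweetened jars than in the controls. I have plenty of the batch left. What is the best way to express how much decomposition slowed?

Leaf-derived CO₂ records what microbes respire, which can differ from what they break down. They can run on glucose while taking leaves apart for nitrogen, so your decrease could accompany unchanged or even faster decay.

Repeat the incubation and measure gross nitrogen mineralisation at the same time, using ¹⁵N pool dilution. You label the ammonium and watch newly released nitrogen dilute the label. An ordinary ammonium test misses production whenever microbes take it straight back up.

Set up three extraction jars per gas jar, including the water controls, and keep them equally moist. Use several glucose doses across roughly 20–1,300 mg per kg if you can. The extraction jars get the same treatments plus about 3 mg N per kg as 99 atom% ¹⁵NH₄Cl. Mix it well and resist adding more, which can weaken the response.

Read the gas at 4 and 24 hours, and harvest extraction jars at 0, 4 and 24 hours. Shake 10 g with 50 mL of 1 M KCl for an hour, filter, and diffuse with MgO onto acid traps for about three days. Have the traps analysed for ammonium-N, expressed per mass of mould (M), and ¹⁵N atom% excess (E).

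For an interval t, gross mineralisation is [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ), or (M/t) × ln(E₀/Eₜ) when M is steady. Leaf CO₂ is total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control), where A is atom% ¹³C.

Give amended minus control for each. If both fall, your slowdown is better supported. If nitrogen release rises while leaf CO₂ falls, call it decoupling. That hints at faster breakdown, although microbial turnover or selective feeding on nitrogen-rich compounds could also explain it. Neither result predicts long-term carbon retention.

This rests on limited forest soil evidence, so pilot your highest dose in leaf mould and sample sooner if ammonium runs out. Also compare the two intervals, as the formula requires steady rates and no re-release of label.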